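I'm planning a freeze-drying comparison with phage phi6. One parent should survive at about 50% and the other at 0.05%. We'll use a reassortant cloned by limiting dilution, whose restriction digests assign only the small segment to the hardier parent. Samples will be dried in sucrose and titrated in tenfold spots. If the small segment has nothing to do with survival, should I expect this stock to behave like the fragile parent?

Only if the stock is what its label says, and that rests on a few markers in a culture that may have had several founders. Markers can overlook a minority, while a test that removes most of the majority mainly measures that minority.

Suppose a fifth of your particles carried whichever segment really confers survival. The stock would survive at about 10%, just 0.7 log10 below the hardy parent. Tenfold spots could easily make those look alike, and you would wrongly credit the small segment.

I can't say that your phage is mixed. But influenza reassortants cloned by dilution and typed by digests can contain both versions of a segment at Sanger-visible levels, and often have mutations besides, so I would check.

Sequence all three segments from the lysate you dry, with both parents, and look for double peaks at several distinguishing sites. Clean traces won't exclude a few percent, which could still raise survival greatly. Therefore plaque-purify from the undried stock, and genotype and dry several subclones. If a minority is responsible, most should be fragile. Attribute survival to the small segment only if it follows that segment in verified clones from independent crosses.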